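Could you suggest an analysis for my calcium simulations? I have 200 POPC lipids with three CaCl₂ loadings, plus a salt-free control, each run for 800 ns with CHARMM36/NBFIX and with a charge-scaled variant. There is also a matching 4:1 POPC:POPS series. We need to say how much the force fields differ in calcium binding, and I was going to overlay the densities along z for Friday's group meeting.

Make direct contacts your main figure. On POPC, the overlays may nearly agree even when NBFIX binds far fewer ions, because calcium kept off the lipid oxygens can remain hydrated at the same depth.

1. Select every phosphate and ester carbonyl oxygen. In the mixture, add the POPS carboxylate oxygens, which calcium can prefer under NBFIX.
2. Find the first minimum of the calcium–oxygen radial distribution function for each force field. Expect about 0.325 nm, and make sure that shifting it slightly hardly changes your answer.
3. For each frame, count ions within that periodic distance of any selected oxygen. An ion touching three lipids still counts once.
4. Average the counts and divide by all 200 lipids.
5. In the water farthest from the membrane, multiply the calcium-to-water number ratio by 55.5 M. Use this bulk concentration, since stronger binding leaves less calcium dissolved at a given loading.
6. Plot bound ions per lipid against bulk concentration, one point per run, with an experimental isotherm if you have one.
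7. Follow individual ions to confirm repeated binding and release, and record contact durations. A flat count could simply mean that ions are stuck.
8. For pure POPC, compute the headgroup α and β C–H order parameters, S = ⟨3cos²θ − 1⟩/2, with θ measured between the bond and the membrane normal. Compare their shifts from your control with NMR at equal bulk concentration. Too small a shift supports real underbinding. This test is unreliable for POPS.

Expect fewer, briefer NBFIX contacts on POPC. Evidence for PS is mixed, so let your own counts and durations at matched bulk concentration decide that series. Keep the overlays to show overall accumulation, which includes water-separated ions.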